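How much of a recording belongs to the method? I've been reading that paired pipettes can detect far fewer connections in rat hippocampal slices than optical recording does. ATP and GTP escaping during the approach possibly silence transmission before anyone starts listening.

Then there is urethane, which makes the oscillation of a degenerating mouse retina slower and more regular. The reason is unknown, and the tidy signal invites a wrongly tuned filter. In each case, preparing to observe seems to change the tissue while leaving convincing data.

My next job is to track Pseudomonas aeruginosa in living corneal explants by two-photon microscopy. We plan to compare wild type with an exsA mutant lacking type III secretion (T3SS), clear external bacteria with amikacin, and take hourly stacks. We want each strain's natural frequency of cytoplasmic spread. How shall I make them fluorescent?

I too must do something to a living subject to see it, and doing it throughout would conceal any effect. Arabinose-induced GFP would be my pipette solution or anaesthetic, and secretion my synapse or rhythm. The resemblance supplies no mechanism, but in cultured cells induction can reduce secretion and spread, drawing wild type towards the vacuolar mutant. I suspect that explants would understate the difference too.

Unlike the physiologist, I can't move everyone to one alternative, because the mutant cannot activate a T3SS promoter. I'll use a T3SS-promoter GFP reporter for wild type, and inducible GFP with 1% arabinose for the mutant alone. Imaging wild type under both labels should show whether the choice matters in explants. I'll report its spread as that of T3SS-expressing bacteria, since the rest stay dark.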